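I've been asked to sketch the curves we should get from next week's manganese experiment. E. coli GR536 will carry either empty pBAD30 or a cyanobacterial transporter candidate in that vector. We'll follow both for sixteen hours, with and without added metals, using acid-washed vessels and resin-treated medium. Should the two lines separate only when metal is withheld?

Stray metal would be everyone's first fear, but the washing and resin cover that.

What I can't assume is that a modified strain has the baseline its design implies. Such stocks bring unplanned traits along. Mice with humanised antibody receptors, for instance, can have unexpectedly low early tuberculosis counts without treatment, for reasons unknown.

For GR536 the culprit is known: it carries ϕ80, and unaltered pBAD30 promotes lysis by this prophage. An insert can soften the effect. So I expect the control to stumble early even with metals added, and perhaps recover, handing the candidate a lead that I could misread as uptake.

Since the empty vector does its own damage, my sketch needs plasmid-free and inactive-insert lines too. I'll request six-minute readings, linear plots below OD600 0.25, and plaque counts around the stumble. We should excise the resistance cassettes with FLP and recheck that those two new controls agree. Only an advantage over them that depends on metal shortage will count as rescue.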